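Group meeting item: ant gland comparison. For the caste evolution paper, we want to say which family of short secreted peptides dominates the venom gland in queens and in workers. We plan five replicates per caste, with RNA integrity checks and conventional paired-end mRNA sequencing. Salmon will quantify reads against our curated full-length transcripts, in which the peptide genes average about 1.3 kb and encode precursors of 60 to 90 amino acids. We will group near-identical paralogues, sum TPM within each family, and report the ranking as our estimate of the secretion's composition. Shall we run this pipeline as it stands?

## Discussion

The claim concerns peptides in the secretion, while the measurement is RNA in the gland. Several technical risks between the two look small. Summing near-identical paralogues absorbs most ambiguous read assignment, integrity checks address degradation, and five replicates should resolve a large difference. Short precursors need not be lost during library size selection, because their transcripts are considerably longer than the coding regions.

That extra length deserves attention, however. A precursor of 60 to 90 amino acids needs under 300 bases, so about a kilobase of each reference is noncoding. Salmon divides by an effective length derived from that reference. If the gland mostly makes shorter forms of one family's transcripts through earlier polyadenylation, that family's TPM could be understated severalfold. Curation establishes that a long form exists, without showing that it predominates. This is only a possibility here, but integrity scores and replication would miss it.

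Even accurate RNA counts leave a larger assumption. Venom accumulates in a reservoir, and its synthesis can vary with age and recent use. A mature queen may hold venom made long before dissection, while a worker may be actively replacing hers. Families can also differ in translation, processing and stability. Transcript rank could therefore differ from peptide rank, and do so differently in the two castes, with every replicate agreeing. An overwhelming transcript lead would probably survive, but a lead of a few fold could readily reverse.

The pipeline is likely to be adequate for describing expression, but should not stand alone as an estimate of composition. It should run with two additions. Read coverage along the leading transcripts should be inspected, with quantification repeated on coding regions if it falls away sharply. Reservoir venom from each caste should also be analysed by liquid chromatography and mass spectrometry, with the major peaks quantified by peptide bond absorbance, and that measurement should decide which family is called dominant.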